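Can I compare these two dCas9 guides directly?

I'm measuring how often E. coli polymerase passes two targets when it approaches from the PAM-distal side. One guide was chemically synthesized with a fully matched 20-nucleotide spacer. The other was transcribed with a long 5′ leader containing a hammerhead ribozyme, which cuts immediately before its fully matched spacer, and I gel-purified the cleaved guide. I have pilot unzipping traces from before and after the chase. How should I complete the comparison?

In a PAM-distal collision, polymerase rezips the DNA bubble and displaces the guide from its 5′ end, so the pairing at that end affects the result. An unpaired extension raises read-through, probably by helping the hybrid start to separate. An extension that pairs with the displaced strand bridges the bubble and lowers it.

Your leader is cut off and purified away before dCas9 is loaded. Both guides therefore begin with a paired spacer base, and you can compare them in the ordinary way.

1. Set the sample size from your pilot. At 80% power and two-sided 5% significance, telling 40% from 60% takes about 100 collisions per guide, and telling 40% from 50% takes about 390. Use several chambers.
2. Stall polymerase, bind dCas9, wash, chase, quench and unzip. Keep chase time and GreB the same for both guides.
3. In each chamber, record the starting fractions with both proteins (B), polymerase alone (A), dCas9 alone (C) and neither (N).
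4. Separately measure the probability of spontaneous loss for polymerase (r) and for dCas9 with each guide (d).
5. After the chase, record U, the fraction with polymerase more than 60 base pairs upstream of the target, and F, the fraction that is bare or has polymerase downstream. A polymerase that removes dCas9 but stalls counts as removal without read-through.
6. Calculate c = 1 − U/[(A + B)(1 − r)] and q = c(1 − r) + r. Then read-through = (F − N − Bqd − Aq − Cd)/[Bc(1 − r)(1 − d)]. This removes molecules that look like read-through but never had a collision.
7. Check that read-through is near zero with the targets reversed and that bulk run-off assays agree.

You can report a reproducible difference as a difference between the two guide–target pairs. Neither guide needs redesigning.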